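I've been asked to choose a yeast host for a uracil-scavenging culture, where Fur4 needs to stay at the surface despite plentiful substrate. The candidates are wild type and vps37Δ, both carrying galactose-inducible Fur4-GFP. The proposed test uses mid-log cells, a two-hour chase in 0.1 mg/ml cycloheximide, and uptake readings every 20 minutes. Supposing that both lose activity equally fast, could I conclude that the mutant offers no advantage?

The test includes an inhibitor that the working culture will never see. How much of a protein stays in one place depends on both departures and returns, and if the test conditions remove either flow, strains that differ in that flow will look alike.

Any advantage of vps37Δ should come from returns, since permease that fails to be sorted for destruction can go back to the surface. As it happens, cycloheximide stops detectable Fur4 recycling in this strain, for reasons unknown. Equal slopes would suggest roughly equal internalization, and I might discard the better host on that basis.

I need a comparison in which recycling can run. I'll induce for 90 minutes, shut off the promoter with glucose for 20, and give each strain either 40 µg/ml uracil or cycloheximide, following both for two hours. Delayed clearance in uracil, with matching log-scale slopes in the drug, would point to retention through recycling. Slower loss in the drug would point to impaired internalization. I'll choose the host from the uracil cultures that contain no cycloheximide.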